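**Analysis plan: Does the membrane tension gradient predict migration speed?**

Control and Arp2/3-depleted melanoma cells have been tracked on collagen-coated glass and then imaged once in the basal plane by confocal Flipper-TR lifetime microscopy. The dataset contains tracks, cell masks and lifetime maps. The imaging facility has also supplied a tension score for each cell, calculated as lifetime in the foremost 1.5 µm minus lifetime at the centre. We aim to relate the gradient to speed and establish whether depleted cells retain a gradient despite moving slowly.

The facility's 1.5 µm band lies within the rim that reads high on glass even at retracting or arrested edges. This rim is attributed tentatively to unadhered membrane, whose lifetime is about 0.25 ns longer. Depleted cells could therefore score positive with no protrusion-driven gradient, falsely suggesting that gradient and speed are uncoupled.

We will replace the score with a slope measured beyond the rim. Front and rear will be assigned from edge motion, and lifetimes averaged in 0.5 µm steps of distance d from the nearest edge. The exclusion width, provisionally 2.5 µm, will be set where the pooled rear profile becomes level. Each front profile will be fitted with τ(d) = a − G·d from there to 11 µm, or less if pooled profiles plateau sooner. Both groups will share this window.

We will compare G between groups and regress speed on G, accounting for group and experimental day. Because the window is not validated, we will verify near-zero rear slopes and repeat both analyses with another 1 µm excluded.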